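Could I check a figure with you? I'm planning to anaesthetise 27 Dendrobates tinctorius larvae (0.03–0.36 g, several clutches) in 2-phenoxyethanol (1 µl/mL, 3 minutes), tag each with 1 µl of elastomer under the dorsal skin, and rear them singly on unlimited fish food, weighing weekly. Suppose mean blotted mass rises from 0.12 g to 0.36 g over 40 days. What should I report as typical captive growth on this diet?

Elastomer goes in as a liquid and cures into a soft, inert silicone, with a density close to that of water. A 1 µl tag therefore weighs roughly 1 mg. The phenoxyethanol is a brief exposure, and larvae should be swimming again within minutes of returning to clean water.

With animals this small, I do wonder whether tagging could hold back growth enough to make them unrepresentative. It would have to impose a lasting load or interrupt feeding for a good part of the study. But the tag is about 3% of your smallest larva's mass, under 1% of the starting mean and about 0.3% of the final mean, and the water supports nearly all of it. It sits under the back skin, away from the mouth and gut, and these larvae don't have to chase or compete for food. Even a whole day of lost growth after injection would be just one in forty, probably well below the variation among individuals. I wouldn't adjust the figure for that.

The gain is 0.24 g over 40 days, so report mean growth of about 6 mg per larva per day in blotted wet mass. That is a tripling, equivalent to a specific growth rate of about 2.7% per day. Give it as typical captive growth on this diet over that size range, along with the spread of individual rates, the rearing temperature and the tagging method.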